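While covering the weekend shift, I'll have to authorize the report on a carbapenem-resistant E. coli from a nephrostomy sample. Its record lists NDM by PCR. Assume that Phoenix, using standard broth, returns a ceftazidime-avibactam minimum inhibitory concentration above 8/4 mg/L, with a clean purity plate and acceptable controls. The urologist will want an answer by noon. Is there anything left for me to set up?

I should report it as resistant, with no more bench work. NDM is a zinc-dependent enzyme that avibactam doesn't block. The trouble with standard Phoenix broth arises when an isolate making such an enzyme reads susceptible, as some Enterobacterales do. Adding zinc brings out resistance in most of those.

My reading would already be above the breakpoint, so there is no hidden resistance to uncover, and a zinc retest couldn't change the advice. I'll authorize the resistant result and let the urologist know before noon.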